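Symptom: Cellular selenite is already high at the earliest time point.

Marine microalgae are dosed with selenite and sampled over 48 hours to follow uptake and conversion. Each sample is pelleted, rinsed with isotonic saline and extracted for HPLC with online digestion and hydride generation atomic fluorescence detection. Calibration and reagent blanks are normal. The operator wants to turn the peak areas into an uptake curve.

Likely cause: Selenite adhering to cells can outlast saline rinsing and mimic uptake, whatever the detector.

Remedy: Give fresh samples three centrifugal washes in chilled 0.6 M NaCl with 2.4 mM NaHCO₃, including 25 mM sodium phosphate (pH 7.5) each time. This removes more external selenite with little loss of organic selenium.

Check: Short exposures have not been validated, so divide one harvest and wash once, twice or three times, with and without phosphate. Analyze the cell extracts, because rinses can miss bound selenite. Accept the procedure when selenite per cell stops declining and organic signals are preserved.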